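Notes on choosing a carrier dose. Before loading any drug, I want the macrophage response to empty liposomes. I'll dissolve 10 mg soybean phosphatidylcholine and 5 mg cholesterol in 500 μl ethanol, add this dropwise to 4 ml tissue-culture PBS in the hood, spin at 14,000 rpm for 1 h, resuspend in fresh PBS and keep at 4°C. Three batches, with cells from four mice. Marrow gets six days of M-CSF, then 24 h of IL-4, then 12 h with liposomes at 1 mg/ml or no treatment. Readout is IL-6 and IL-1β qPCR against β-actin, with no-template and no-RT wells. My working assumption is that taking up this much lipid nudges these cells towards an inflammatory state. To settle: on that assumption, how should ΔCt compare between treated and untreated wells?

With ΔCt defined as cytokine Ct minus β-actin Ct, more cytokine transcript means earlier amplification and a smaller ΔCt.

If the experiment misled despite clean no-template and no-RT wells, the cause would probably lie in the liposome preparation, since those wells only reveal stray template, primer artefacts and genomic DNA. Endotoxin could induce both cytokines and be mistaken for a lipid response, and three batches from the same lipid stocks could share it. Tissue-culture PBS and handling in a hood remove the likeliest sources, however, and nothing here points to contaminated lipid. It would alter the attribution of a response without reversing its direction.

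The spin is the other unseen step. Small vesicles may stay in the supernatant, making the true dose lower than the nominal one. Some loss is likely, so recovered lipid is worth measuring before fixing a carrier dose, but it would only shrink the shift. Ethanol carried through that spin is negligible: roughly 50 μl of retained 11% supernatant, diluted to 15 ml, gives about 0.04%.

On the stated assumption, ΔCt should be lower in treated than in untreated wells for both IL-6 and IL-1β, compared within each mouse and with β-actin Ct steady. ΔΔCt, treated minus untreated, will be negative and the fold change above one, with each cycle representing about a doubling. IL-4-conditioned cells express little of either transcript, so untreated Ct values may be late, and a clear fold increase can still represent modest activation.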